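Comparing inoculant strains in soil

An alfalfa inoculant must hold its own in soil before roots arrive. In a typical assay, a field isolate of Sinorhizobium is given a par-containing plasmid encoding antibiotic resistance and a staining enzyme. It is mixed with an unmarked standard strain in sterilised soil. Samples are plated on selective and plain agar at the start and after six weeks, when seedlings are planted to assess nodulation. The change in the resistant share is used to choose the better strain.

Reading a falling resistant share as defeat can eliminate a perfectly good inoculant. Cells that lose the plasmid remain alive, and subtraction adds them to the rival's count. If a fraction r keeps it, equal competitors mixed equally give an index of r/(2−r), so half retention looks like a threefold handicap. Most isolates keep plasmids with RK2 par genes, but a sizeable minority of wild Rhizobium do not. The frequency in other genera is uncertain, so test every strain, however well it grows.

1. Propagate each marked strain alone without antibiotic for about 20 generations. Plate on plain agar and patch at least 100 colonies onto antibiotic. The proportion that grows is its retention in culture.
2. Incubate each alone in the assay soil and repeat the measurement at six weeks. Use this value as r, because broth may not predict soil. Plant these controls too, and watch for unstained or partly stained nodules. Retention near 100% means the soil counts need no correction.
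3. Where there is loss, identify sensitive colonies from the mixture by strain-specific PCR or genomic fingerprinting. Patching alone cannot separate the rival from plasmid-free cells. Competing the marked strain against its parent also fails, because it confounds loss with fitness cost.
4. If identification is impractical, approximate the isolate's count as resistant count divided by r. Subtract from the total afterwards.
5. Calculate [p/(1−p)]/[p₀/(1−p₀)], where p and p₀ are the isolate's corrected final and initial shares. Repeat badly affected assays with a chromosomal marker validated against the parent.
6. Compare with nodule occupancy. Low counts alongside high occupancy suggest loss, although abundance and nodulation can really differ. Unstained nodules can be credited to the isolate only when the rival has its own stable stain and no other rhizobia are present. Here the rival is unmarked, so their occupants must be typed.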